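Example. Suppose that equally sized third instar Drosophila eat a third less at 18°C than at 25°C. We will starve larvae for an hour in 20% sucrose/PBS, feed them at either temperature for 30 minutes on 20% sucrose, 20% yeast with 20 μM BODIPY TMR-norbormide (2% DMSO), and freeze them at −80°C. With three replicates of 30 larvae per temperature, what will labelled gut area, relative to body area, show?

The probe enters with the food, so the labelled region marks how much of the gut has been filled during the meal. Thirty minutes is short enough that most of the meal should still be inside, and freezing stops further feeding and transit. A smaller meal should therefore occupy less gut, and because the larvae are equally sized, dividing by body area preserves that difference.

Could the probe's taste change how much they eat? At 20 μM, it is mixed with roughly 0.6 M sucrose, about a 30,000-fold molar excess, plus abundant yeast, and is offered to hungry larvae with no alternative food. Both groups also receive the same probe and DMSO, so any modest attraction or aversion would shift both together. To erase the difference, it would have to act strongly and differently at the two temperatures, and there is no reason to expect that here.

Area is only an approximate measure of volume. If food fills a tube of constant width, two-thirds of the intake gives two-thirds of the area. If the filled region shrinks in every dimension, it gives about three-quarters. Averaging 30 larvae per replicate should smooth much of the individual variation, with the three replicate means used for comparison.

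Labelled gut area relative to body area will be smaller at 18°C, by roughly a quarter to a third, reflecting the lower food intake.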